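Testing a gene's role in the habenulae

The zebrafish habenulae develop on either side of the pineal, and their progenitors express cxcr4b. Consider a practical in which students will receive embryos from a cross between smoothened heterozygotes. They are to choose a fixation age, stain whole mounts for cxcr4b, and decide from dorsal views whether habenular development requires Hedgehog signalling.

At 28 hours post-fertilisation, cxcr4b labels bilateral epithalamic patches with or without functional smoothened. Their position suggests, without proving, that they are pineal projection neurons. Identifiable habenular staining is still missing or confined to a few cells on the left, even in wild types. A student counting paired patches would therefore overlook a mutation that eliminates later habenular markers.

Fix at 36 hours, when mutants and stage-matched siblings differ clearly. Assess the lateral habenular domains independently of the pineal, and confirm the result by staining habenular neurons for brn3a at 48 hours.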